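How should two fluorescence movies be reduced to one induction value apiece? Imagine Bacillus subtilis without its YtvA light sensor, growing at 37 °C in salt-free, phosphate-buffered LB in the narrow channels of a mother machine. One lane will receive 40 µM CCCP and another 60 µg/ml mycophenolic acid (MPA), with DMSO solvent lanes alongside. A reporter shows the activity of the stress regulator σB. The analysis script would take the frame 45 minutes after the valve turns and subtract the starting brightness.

A frame taken at time t records S = B + A × f(t − d). Here B is baseline, A is the full response, d is the tubing delay, and f is the fraction of that response showing. The script therefore returns A × f, and the ratio between drugs is the true amplitude ratio multiplied by f(MPA)/f(CCCP).

In these cells and conditions, CCCP's f reaches 0.5 within half an hour of arrival, peaks and falls. MPA's f reaches 0.5 at about three hours and stays high. Early frames thus shrink MPA, and late frames shrink CCCP. Recovering A requires reading each drug where its own f is near 1.

Measure d with dye, since it can approach an hour at 1.5 µl/min. Estimate f = (S − B)/(maximum − B) from a pilot imaged every 10 minutes for at least 10 hours, continuing until MPA flattens. Correct for reduced dilution if growth slows. Then have the script report S − B at the CCCP peak and on the measured MPA plateau.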